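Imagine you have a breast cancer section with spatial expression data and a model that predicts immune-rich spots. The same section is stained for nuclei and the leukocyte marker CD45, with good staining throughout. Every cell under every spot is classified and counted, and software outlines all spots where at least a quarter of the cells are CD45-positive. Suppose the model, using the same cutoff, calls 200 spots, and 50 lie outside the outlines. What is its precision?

To answer that, ask what being outside an outline means. When a pathologist draws immune regions by hand on a breast cancer section, it means only that nobody drew there. Such drawings can leave out entire infiltrates, and a model that finds them gets blamed for false positives. That is when you send strong unmarked calls to a second reader for blind grading.

Now look at where our outlines come from. Every cell under every spot has been counted, and the boundary simply follows the counts. A spot lies outside because its immune fraction has been measured and falls below a quarter. Nobody is choosing which infiltrates to mark. So these negatives are real negatives, and we do the usual calculation.

First, give each spot its reference label, positive inside and negative outside. Second, give it a predicted label, positive if the model puts its immune fraction at a quarter or more. Third, cross those labels in a two-by-two table. Called spots inside the outlines are true positives, and we have 150. Called spots outside are false positives, and we have 50. Uncalled spots inside are false negatives, and uncalled spots outside are true negatives.

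Fourth, divide the true positives by everything the model called. That is 150 over 200, or 0.75. In words, when this model tells you a spot is immune-rich, it is right three times out of four on this section.

Fifth, if you want the rest of the picture, read it from the same table. Recall is 150 divided by the number of outlined spots, and the false positive rate is 50 divided by the number of spots outside. Notice that precision needs neither of those totals.

So count all 50 outside calls as errors, and write down a precision of 75%.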